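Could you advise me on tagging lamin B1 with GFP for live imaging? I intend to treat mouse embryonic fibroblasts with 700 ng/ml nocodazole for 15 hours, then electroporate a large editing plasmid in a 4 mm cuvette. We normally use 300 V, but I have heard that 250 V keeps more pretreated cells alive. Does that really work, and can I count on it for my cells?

Yes, it works in at least one mouse embryonic fibroblast line. Under your conditions, 300 V kills most of those cells, whereas roughly four-fifths or more survive 250 V and still transfect efficiently. Not every lab gets the same result, so confirm it in yours.

Harvest one pretreated culture, including floating cells. With a single clean plasmid preparation, give equal live-cell numbers 250 V, 300 V or no pulse. A day later, assess survival against the unpulsed cells and count live transfected cells. Do your tagging at 250 V unless it fails to beat 300 V on that count.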